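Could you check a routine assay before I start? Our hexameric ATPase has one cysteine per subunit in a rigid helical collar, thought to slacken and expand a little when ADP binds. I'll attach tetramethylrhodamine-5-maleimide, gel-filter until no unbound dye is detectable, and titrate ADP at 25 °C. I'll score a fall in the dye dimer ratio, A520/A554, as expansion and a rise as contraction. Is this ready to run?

Leftover free dye is the usual objection to such an assay, but your gel filtration takes care of that.

My concern is that you have probes fastened closely to a stiff support, and the transition changes its stiffness along with its size. Wherever a signal depends on two molecules fitting together, they need room to turn as well as a short gap to cross. A gain in mobility can outweigh a small increase in distance.

Your dimers are face-to-face stacks, and this maleimide gives each dye hardly any tether. The slackened collar might let more of them stack, in which case your scoring rule would report expansion as contraction. Such a reversal occurs at one channel gate, probably because the closed bundle hinders alignment. That is thin evidence for an ATPase, but enough to justify checking.

So I would change the plan first. Since stacking may reflect freedom to orient, take separation from homo-FRET, the transfer of energy between like dyes that lowers their anisotropy. Prepare hexamers at about 0.05 and 0.4 dye per subunit and titrate both. If the collar expands, anisotropy should climb in the heavily labelled sample while barely moving in the sparse one. Measure mean lifetimes too, and accept that interpretation only if they agree across labelling levels and ADP concentrations. Keep recording A520/A554 as a state marker, but let known conformations tell you what its direction means.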